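Bacteria held back by methylglyoxal, a component of manuka honey, often start growing sooner when catalase is added. That is awkward, because catalase is meant to remove only honey's peroxide, and any growth it restores is credited to that removal. Testing catalase on methylglyoxal alone reveals the overlap. Any supposedly selective reagent can mislead like this if it reaches a second contributor to the readout.

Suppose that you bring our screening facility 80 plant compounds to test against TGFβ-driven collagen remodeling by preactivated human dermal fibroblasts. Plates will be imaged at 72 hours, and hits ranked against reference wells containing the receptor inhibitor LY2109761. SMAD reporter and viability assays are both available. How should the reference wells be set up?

Those wells are supposed to show the removal of one contribution, just as catalase-treated honey is, so any additional action gets built into your scale. Catalase removes extra activity, whereas this inhibitor can add some. An overdosed reference would shrink your assay window, flatter weak hits and suggest that much of the remodeling is receptor-independent.

We therefore advise against picking a generous dose and validating it by reporter and viability alone. LY2109761 passes both tests at 2 and 20 µM, but only the lower dose suppresses remodeling. The higher one causes it through MEK–ERK, even in the absence of added TGFβ, probably by an off-target action.

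Before screening, run a pilot plate at 0.25, 0.74, 2.2, 6.7 and 20 µM with matched DMSO, and image the collagen. Repeat every dose without TGFβ, where remodeling above vehicle identifies stimulation by the drug. Use as your reference the lowest dose that suppresses remodeling and SMAD with no rise in ERK phosphorylation or cell death.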